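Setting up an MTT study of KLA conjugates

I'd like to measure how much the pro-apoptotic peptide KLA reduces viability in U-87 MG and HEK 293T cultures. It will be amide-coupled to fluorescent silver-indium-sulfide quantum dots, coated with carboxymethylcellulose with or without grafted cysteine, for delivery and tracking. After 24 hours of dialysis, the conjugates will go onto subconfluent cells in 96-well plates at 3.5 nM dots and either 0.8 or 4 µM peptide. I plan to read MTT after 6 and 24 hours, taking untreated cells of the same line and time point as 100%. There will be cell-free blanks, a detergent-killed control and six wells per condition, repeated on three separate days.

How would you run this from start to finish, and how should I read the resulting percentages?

Let's first size up whether the carrier could do the killing. At roughly a few hundred metal atoms per dot, 3.5 nM gives around a micromolar of metal, with silver only part of that. Silver ions typically need micromolar levels to kill, so much of this very insoluble sulfide would have to dissolve within a day. That is unlikely, and dialysis removes soluble leftovers. Carboxymethylcellulose and the small amount of grafted cysteine should also be benign. Peptide-free dots would be a cheap confirmation, but we expect them near 100%.

Next, our doses imply roughly 230 and 1,100 peptides per dot. A bare nanocrystal could not hold that many, but long polymer chains offer hundreds of carboxyls each. Dialysis removes uncoupled peptide, so we should measure what remains or label the doses nominal.

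We seed roughly 5,000 to 10,000 cells per well, keeping controls subconfluent and within the assay's linear range, and let them attach overnight. We dose separate plates for 6 and 24 hours, then gently replace the medium with 0.5 mg/mL MTT for a fixed two to three hours. We dissolve the formazan and read at 570 nm. Because 293T cells detach easily, adding SDS solubiliser without aspirating is safest. Blanks containing conjugate cover any direct colour or reduction.

We divide each blank-corrected signal by its matched untreated value and summarise the three daily means, expecting detergent wells near zero. A reading of 60% means 40% less MTT-reducing activity, reasonably attributed to delivered KLA. At 6 hours this may largely reflect mitochondrial impairment, while at 24 hours it also includes cell loss and slowed growth. It does not by itself measure apoptosis.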